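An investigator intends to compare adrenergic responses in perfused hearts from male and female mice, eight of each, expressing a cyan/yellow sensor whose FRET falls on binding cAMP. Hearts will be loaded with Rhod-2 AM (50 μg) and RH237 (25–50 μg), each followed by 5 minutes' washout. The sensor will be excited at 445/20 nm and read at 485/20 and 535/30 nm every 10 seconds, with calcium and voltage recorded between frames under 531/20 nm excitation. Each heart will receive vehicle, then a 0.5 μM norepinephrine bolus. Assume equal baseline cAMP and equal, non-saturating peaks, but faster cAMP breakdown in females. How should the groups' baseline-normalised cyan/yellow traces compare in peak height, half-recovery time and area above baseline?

When cAMP binds the sensor, FRET falls, so cyan emission rises and yellow emission falls. The cyan/yellow ratio therefore increases after norepinephrine and returns towards baseline as the bolus washes out and phosphodiesterases clear the cAMP. With the same sensor, equal baselines and equal peaks, both groups should show the same fractional rise. Because the sensor is not saturated and responds quickly compared with the recovery, its trace will follow the decline in cAMP.

Could the two dyes distort this comparison? Rhod-2 is weakly excited at 445 nm and emits mainly near 580 nm, beyond the yellow band of 520 to 550 nm. RH237 does absorb blue light, but emits far into the red. Neither should add much light to the sensor channels, and the green excitation is applied between sensor frames. Both dyes can absorb some sensor emission, but steady absorption multiplies each channel by a constant, which cancels when the ratio is divided by its own baseline. Slow dye loss would appear as drift during the vehicle recording. Both sexes also follow the same loading protocol, so any small residual effect should be shared. The dyes should not create or conceal a difference in recovery.

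Faster breakdown could ordinarily lower the peak too, but equal peaks are stipulated here, so the difference falls mainly in the decay. For a roughly exponential recovery, both the half-recovery time and the area under the falling phase scale inversely with the decay rate. The size of the difference cannot be predicted without knowing how much faster that decay is.

The vehicle traces should stay essentially flat, and norepinephrine should produce upward deflections of about the same peak height in both sexes. Female hearts should have a shorter half-recovery time and a smaller area above baseline.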